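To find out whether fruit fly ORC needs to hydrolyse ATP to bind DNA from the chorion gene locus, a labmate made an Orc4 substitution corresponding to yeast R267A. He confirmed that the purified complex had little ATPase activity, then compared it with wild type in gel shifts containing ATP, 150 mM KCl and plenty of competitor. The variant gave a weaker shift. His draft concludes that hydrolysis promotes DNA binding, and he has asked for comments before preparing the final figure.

Most people would first add more variant protein or lower the salt to strengthen the band. Either change could hide a binding defect without explaining it. Yeast Orc4-R267A appears normal in mild footprinting, yet stringent gel shifts expose its loss of the approximately sevenfold stimulation by ATP. Wild-type yeast ORC keeps that binding with ATPγS, so the mutation does more than stop hydrolysis.

Whether this carries over to the fly complex needs checking. He should keep his buffer and add wild type with ATPγS as the decisive condition, checking analogue turnover if incubations are long. Both proteins should be tested below saturation with ATP, ATPγS and no nucleotide, using apyrase to clear the last mixture before ORC is added. An Orc1 Walker A mutant provides an unstimulated reference.

For each lane, he should divide the single-ORC signal by itself plus free probe, then scale to that gel's wild-type ATP value. Equal variant binding with and without ATP indicates lost stimulation. If wild type binds comparably with ATP and ATPγS, he should withdraw the claim that hydrolysis promotes binding.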